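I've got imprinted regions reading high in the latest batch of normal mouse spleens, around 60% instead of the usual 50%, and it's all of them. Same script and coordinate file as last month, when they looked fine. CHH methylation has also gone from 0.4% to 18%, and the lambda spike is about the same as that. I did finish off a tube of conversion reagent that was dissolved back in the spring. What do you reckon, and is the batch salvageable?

That's incomplete bisulfite conversion, and the old reagent is very likely to blame, since it oxidizes once dissolved. If 18% of unmethylated cytosines escape conversion, a true 50% reads as 59%, just about what you see. The lambda confirms that it's technical.

If you have DNA left, reconvert with fresh reagent and remake the libraries. Try a couple of samples plus one of last month's DNAs first, looking for lambda conversion of at least 99% and CHH back near 0.4%. If those still fail, check the cycler program and DNA input, since poor denaturation or overloading also reduces conversion. Resequencing or reconverting the amplified libraries won't help.

Without spare DNA, the data are salvageable for rough regional averages. Correct each sample as (observed minus f)/(1 minus f), where f is its apparent lambda methylation as a fraction, so 60% becomes about 51%. Look at individual reads too. If the unconverted CHH sites cluster in a subset, Bismark's filter_non_conversion can remove those reads, and you can recheck lambda afterward. If they're spread throughout, filtering will discard most of your data. Either way, I wouldn't trust differences of a few points or pool this batch with last month's.

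Check anything else converted from that tube, and in future freeze dated, single-use aliquots for no longer than the kit allows, typically a month.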